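A mutant yeast colony can fail to grow without leucine even though it has correctly rebuilt its leucine gene after a DNA break. Nobody knows why, but scoring growth then credits the repair to the wrong pathway. Whenever detection needs a further success, some real cases land in the other category.

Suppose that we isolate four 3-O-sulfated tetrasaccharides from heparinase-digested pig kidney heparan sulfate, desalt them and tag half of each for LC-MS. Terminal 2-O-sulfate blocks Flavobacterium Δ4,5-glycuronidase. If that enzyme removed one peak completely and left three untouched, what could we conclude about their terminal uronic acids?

Here too, a category is filled by failures to respond, which can have several causes. A free 2-OH is the rebuilt gene, and cleavage is growth on the plate. The vanished peak supports a free 2-OH, but calling the other three sulfated risks an overcount.

Comparable heparin tetrasaccharides often resist without any terminal 2-O-sulfate. Suspect this in kidney material too, and leave the three unassigned until tested. Incubate tagged aliquots with Δ4,5 2-O-sulfatase alone for 24 hours at room temperature, looking for a 79.96 Da loss with changed retention. Then compare the untagged compounds with references of both types: 2-O-sulfation should lower the absorbance maximum near 232 nm by about 2 nm. Assign the position where both tests agree.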